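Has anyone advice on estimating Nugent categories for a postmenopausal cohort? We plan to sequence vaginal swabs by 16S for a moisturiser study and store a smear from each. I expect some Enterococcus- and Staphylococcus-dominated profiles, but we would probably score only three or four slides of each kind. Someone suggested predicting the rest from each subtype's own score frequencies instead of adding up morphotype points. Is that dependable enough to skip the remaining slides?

Read the stored smears for both groups, since three or four pairs cannot give you useful frequencies.

You are right to avoid adding up points. That gives four for absent lactobacilli and none for Gram-positive cocci, yet in nonpregnant US women of reproductive age these communities often score 0–3. The arithmetic overshoots for those samples, and taking their low scores as Lactobacillus dominance is wrong too. After menopause the relationship could be different, including for the other community types.

The suggested alternative is worth trying with more pairs, but I would regard it as a working guess until it had predicted a separate set of blindly read slides. You would classify profiles with VALENCIA, keep C2 (Enterococcus) apart from C4 (Staphylococcus), and use one sample per woman, scored without sight of the reads. Within each subtype, divide the numbers scoring 0–3, 4–6 and 7–10 by the total.

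For your cohort, score every C2 and C4 slide blind, check a selection from the other communities, and record unreadable slides as unknown.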